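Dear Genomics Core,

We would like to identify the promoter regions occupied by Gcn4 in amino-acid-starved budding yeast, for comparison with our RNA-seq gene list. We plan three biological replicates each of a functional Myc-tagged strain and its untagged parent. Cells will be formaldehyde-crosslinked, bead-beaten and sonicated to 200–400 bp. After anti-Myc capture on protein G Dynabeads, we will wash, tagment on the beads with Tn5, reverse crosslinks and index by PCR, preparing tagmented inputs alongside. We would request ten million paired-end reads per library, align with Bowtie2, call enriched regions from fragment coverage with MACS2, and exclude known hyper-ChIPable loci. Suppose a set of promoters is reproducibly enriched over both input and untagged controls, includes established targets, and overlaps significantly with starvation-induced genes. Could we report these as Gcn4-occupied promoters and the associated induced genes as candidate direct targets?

Thank you for the detailed plan. We first checked whether sequencing depth or library complexity could be limiting. Ten million pairs from fragments of roughly 200 bp give about 170-fold coverage of the 12 Mb genome before filtering. Even losing most of that to duplicates would leave enough for strong Gcn4 sites. The untagged libraries may be less complex because they capture little DNA, but the inputs provide a separate, well-sampled background.

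Tagmentation deserves attention because Tn5 prefers accessible DNA, and yeast promoters are often depleted of nucleosomes. The ratio of enzyme to DNA will also differ between the beads and the input. However, tagmentation follows capture and washing, and you will call peaks from fragment coverage. Insertion preferences may reshape a peak, but they are unlikely to create reproducible enrichment over both tagmented input and untagged material.

A more relevant danger is that heavily transcribed genes precipitate nonspecifically, which could manufacture an overlap with starvation-induced genes. A published exclusion list might miss loci that become active only during starvation. Your untagged parent, starved in the same way, should share that transcription and much of the resulting background. Recovery of established targets by a functional tagged protein adds further reassurance.

Finally, fragments of 200 to 400 bp are comparable in length to many yeast intergenic regions, so a peak between divergent genes may not identify which one is regulated. Gcn4 can also bind within coding regions, although summits at this depth should usually distinguish those sites from promoters. The remaining ambiguity would matter for a claim of proven regulation or precise binding positions, but you propose only occupied regions and candidate targets, informed by expression.

We would go ahead as planned, and we are fairly confident in the interpretation. Given the results you describe, the risk of a systematic artifact is low, and you could report these as Gcn4-occupied promoters under your starvation conditions, with the associated induced genes as candidate direct targets.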